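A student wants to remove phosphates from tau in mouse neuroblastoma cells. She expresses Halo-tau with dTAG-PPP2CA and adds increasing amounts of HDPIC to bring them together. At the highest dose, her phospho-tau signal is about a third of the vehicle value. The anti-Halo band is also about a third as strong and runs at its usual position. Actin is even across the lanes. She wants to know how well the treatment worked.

**1. How much dephosphorylation do these blots show?**

They show none that is detectable. Site phosphorylation is phospho-signal divided by total target, and a third divided by a third is one. Abundance, measured as the entire Halo-tau signal divided by actin, has fallen. Normalising phospho-tau to actin would count missing protein as removed phosphate.

**2. How can she tell whether the compound itself causes the loss?**

She should repeat the titration with matched levels of active dTAG-PPP2CA, its inactive H118Q mutant and dTAG alone. Chloroalkane bridges can deplete Halo fusions, and fading in all three lines would indicate this. True recruited activity gives a shift or reduced phospho-to-total ratio only when compound and active enzyme are both present.

**3. Should she conclude that PPP2CA cannot act on tau?**

No, she should first change the tag pair. PPP2CA can fail on TFEB through a Halo bridge yet work rapidly through bromoTAG, dTAG and non-covalent BDPIC. She could start with bromoTAG-tau and 100 nM BDPIC for two hours. Success depends on the target, so tau needs those three lines again.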